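# Harsher TCEP reduction can give an unexpectedly heavy nanobody–lipid conjugate

When you couple a nanobody to maleimide liposomes through an engineered C-terminal cysteine, you expect TCEP to free that cysteine and spare the buried disulfide, giving one PEG-lipid per protein. A 15.6 kDa nanobody should then run near 18.5 kDa on SDS-PAGE. Instead, reducing for 15 minutes at room temperature and coupling to liposomes with 8 mol% maleimide-PEG2000-DSPE gives a band near 25 kDa, distinct from the dimer near 30 kDa. This band is fainter after milder reduction. The evidence is unquantified gel patterns from a single nanobody.

The likely reason is that TCEP also opens the internal disulfide, whose two cysteines take up extra PEG-lipids. PEG conjugates can migrate anomalously, however, so band position alone does not tell you how many lipids are attached.

Whatever the band's identity, reduce for only 5 minutes at room temperature, or for 15 minutes on ice. Both lessen the heavy band while keeping coupling efficient at 8 mol% maleimide. A working recipe is a 200-fold molar excess of TCEP for 5 minutes at room temperature, followed by desalting.

Also use 4 mol% maleimide-PEG-DSPE plus 4 mol% methoxy-PEG-DSPE. The gel pattern looks closer to single attachment than with 8 mol% maleimide, although the singly attached share isn't established. Going lower costs yield. At 1 or 2 mol% maleimide, coupling is less efficient than at 4 mol%, and more than half of the nanobody stays free when you add it at 64 µM. Even at 4 mol%, efficiency falls at the highest nanobody loadings.

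The heavy band is known to form with an anti-MET nanobody from E. coli periplasm, at 16 and 32 µM, on PEGylated DPPC/cholesterol liposomes. Whether it forms with other nanobodies, less TCEP, other reductants or other carriers isn't established, and neither is its effect on binding.

To check your own system, couple mildly reduced and harshly reduced nanobody to one liposome batch, and run the products beside free protein. If no unexpectedly heavy conjugate appears, keep your usual protocol. If one appears but its share of the conjugate does not change, try still milder reduction and investigate anomalous migration or side reactions, such as maleimide reacting with amines. If its share grows with harsher reduction, switch to the mildest condition that still couples well.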